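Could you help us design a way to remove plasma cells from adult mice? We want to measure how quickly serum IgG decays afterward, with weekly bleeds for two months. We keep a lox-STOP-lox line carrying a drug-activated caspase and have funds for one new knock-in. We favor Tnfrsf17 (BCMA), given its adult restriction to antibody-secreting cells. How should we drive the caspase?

You would be letting one gene decide which cells die, on evidence from just one stage of life. Selectivity often fails beyond the conditions where it was tested, because the test never encountered the other things that respond. An antibody to the Sigma-1 receptor, for instance, can look perfect on denatured samples yet detect something unidentified on native blots, even from cells lacking the receptor.

Your existing line needs Cre, which would extend the relevant conditions back to conception. Early expression would leave unrelated tissues armed with caspase, and the drug could injure them while you attributed the outcome to plasma cell loss.

This locus carries exactly that risk. It is active briefly in 4- to 8-cell embryos, and probably for that reason constitutive BCMA-Cre turns on a sensitive reporter throughout the body. A direct reporter in adults gives no hint of it.

I would build a CreERT2 and induce it in adulthood. Before any ablation, cross it to a reporter and examine blood and solid organs, including uninduced and Cre-negative controls. Only induced antibody-secreting cells should fluoresce. If you change loci, first review expression stage by stage from oocytes through early post-implantation.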